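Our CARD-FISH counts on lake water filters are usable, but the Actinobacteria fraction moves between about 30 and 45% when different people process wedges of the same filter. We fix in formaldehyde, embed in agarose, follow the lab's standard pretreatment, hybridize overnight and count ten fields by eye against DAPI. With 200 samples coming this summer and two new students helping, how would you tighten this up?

My first suspect is permeabilization. Freshwater Actinobacteria have tough walls, so with lysozyme alone, small handling differences change how many admit the HRP probe. Counting is the other likely contributor, since these tiny cells are easily missed in DAPI.

To separate the two, have everyone count the same existing wedges blind. If the differences follow the wedge, work on processing. If they follow the counter, agree on scoring rules using shared images.

For pretreatment, use fresh lysozyme at 10 mg/ml for 60 minutes, then achromopeptidase at 60 U/ml for 30 minutes, both at 37°C. Test 0, 15, 30 and 45 minutes of achromopeptidase on a spare filter, and choose a time where the positive fraction has plateaued without DAPI counts falling. Standardize fixation time, agarose concentration and tyramide incubation too, and buy one lot of each enzyme for the season.

Count at least 1,000 DAPI cells across 20 or more preselected fields. At 200 cells, sampling alone gives a 95% interval of roughly seven percentage points either way, versus three at 1,000. With 200 samples, photographing fields for automated counting will repay the setup.

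Finally, freeze replicate filters from one large sample and include a wedge in every batch, alongside NON338. Have the students match that reference within about five points before starting, and randomize samples among people.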